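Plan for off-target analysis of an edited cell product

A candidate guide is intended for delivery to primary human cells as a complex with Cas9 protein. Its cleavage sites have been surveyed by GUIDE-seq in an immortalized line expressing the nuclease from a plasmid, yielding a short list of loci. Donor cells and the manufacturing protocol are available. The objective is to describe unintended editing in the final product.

Sites that capture a tag in a cell line are not necessarily those most susceptible in primary cells. All may be unedited in the product while others carry measurable indels.

Testing will therefore cover the union of the GUIDE-seq list and a genome-wide homology search (at most three mismatches across the 19 bases nearest the PAM), probably dozens of loci. Each will undergo deep amplicon sequencing in the therapeutic cell type, using the final nuclease, dose and delivery, alongside unedited donor-matched cells. Conclusions will be restricted to the tested loci and the assay's sensitivity.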